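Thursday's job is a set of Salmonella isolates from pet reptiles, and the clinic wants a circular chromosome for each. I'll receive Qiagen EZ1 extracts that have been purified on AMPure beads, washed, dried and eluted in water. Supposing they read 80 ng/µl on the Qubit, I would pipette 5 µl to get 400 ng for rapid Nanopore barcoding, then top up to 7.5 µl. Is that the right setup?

I'll use the full 400 ng, as 5 µl of DNA plus 2.5 µl of water. Volume becomes a problem with raw EZ1 eluate, where more than 2 µl inhibits rapid library preparation, going by bench experience rather than a documented comparison. My samples will already have been through beads and into water. That step deals with the inhibitor whether it comes from the elution buffer or from extraction carryover, so the 2 µl limit doesn't apply. All the isolates go into barcoding at the standard input.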